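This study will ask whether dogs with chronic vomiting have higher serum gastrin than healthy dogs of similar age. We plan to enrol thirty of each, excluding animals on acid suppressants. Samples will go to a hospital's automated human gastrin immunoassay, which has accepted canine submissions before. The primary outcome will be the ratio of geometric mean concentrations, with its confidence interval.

Interpretation will depend on first showing that the analyser detects raised canine gastrin. In mice, a human gastrin ELISA has reportedly failed to separate animals with known high levels from controls, despite earlier use in that species. Whether this analyser has any such difficulty with dogs is unknown, so we will test it.

The study run will include sera from about four dogs with independently confirmed high gastrin and four age-matched healthy dogs. Reference and study samples will share one protocol: overnight fasting where clinically safe, immediate chilling, cold separation and prompt storage at −80 °C, with spare aliquots. One high serum will also be diluted in twofold steps into the normal range.

Acceptance requires roughly the expected separation between reference groups and distinguishable dilution steps. Spike recovery alone will not qualify, since it does not demonstrate detection of the dogs' own hormone.

If both criteria are met, we will report the ratio as planned. Otherwise, we will classify a null as uninformative and base the primary analysis on spare aliquots measured by an assay validated for dogs.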